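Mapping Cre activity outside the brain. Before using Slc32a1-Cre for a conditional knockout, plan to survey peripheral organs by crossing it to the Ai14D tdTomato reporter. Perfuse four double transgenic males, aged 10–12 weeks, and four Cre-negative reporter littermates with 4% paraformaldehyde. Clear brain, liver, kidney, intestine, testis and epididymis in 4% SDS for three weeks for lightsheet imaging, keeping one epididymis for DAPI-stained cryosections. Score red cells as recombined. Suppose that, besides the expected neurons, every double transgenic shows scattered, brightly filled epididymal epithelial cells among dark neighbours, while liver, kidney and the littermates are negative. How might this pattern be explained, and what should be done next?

Red fluorescence in Ai14 normally means that a cell, or its ancestor, lost the stop cassette and now makes tdTomato from a strong promoter. It records Cre activity at any time, however brief.

The epididymis can be autofluorescent, and the reporter can leak slightly, but either would also appear in your Cre-negative littermates. Recombination in the germline or very early embryo would label far more widely, including liver and kidney.

Could tdTomato made in neurons travel there instead? To fill a cell brightly, large amounts would have to arrive intact and escape into the cytoplasm. Uptake should give faint endosomal puncta, probably across many neighbouring cells and in scavenging tissues such as kidney and liver. Brightly filled cells beside dark ones fit an all-or-none genetic switch much better.

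I would read this as real recombination in a subset of epididymal epithelial cells, most simply from local Slc32a1-Cre expression, either now or during development. Transfer of Cre or its RNA from elsewhere could give the same pattern, but would need separate evidence.

Next, confirm epithelial identity in the cryosections, and run PCR across the excised stop cassette on fresh epididymis, ideally using sorted red and dark cells. In situ hybridisation for Cre and Slc32a1 in adults and juveniles would address the source, although a negative adult result cannot exclude earlier expression. Then test deletion of your actual floxed allele in epididymis and sperm, since Ai14 recombines unusually easily, and avoid assuming that any fertility phenotype in the knockout is neuronal.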